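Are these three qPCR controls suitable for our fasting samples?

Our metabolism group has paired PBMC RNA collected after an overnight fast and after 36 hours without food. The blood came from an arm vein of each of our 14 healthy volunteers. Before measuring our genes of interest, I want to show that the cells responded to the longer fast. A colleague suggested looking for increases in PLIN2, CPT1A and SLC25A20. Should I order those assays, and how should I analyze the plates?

Yes, order them. Fasting releases fatty acids that activate PPARα, and all three genes are its targets. This choice causes trouble in PBMCs from mice fasted for 24 hours, where Cpt1a and Slc25a20 do not clearly rise and Plin2 falls. There you would look for lower Srebf1, Insig1 and Scd1. Your cells came from people, so the usual panel applies.

1. Use each volunteer's overnight sample as the baseline for that person's 36-hour sample, and process the two together.

2. Run a few pairs first. Confirm that the targets are detectable, the assays amplify efficiently and the reference genes stay stable. The evidence is limited and results differ among labs, so use this pilot to check the direction and estimate the size of each change.

3. Run the remaining samples with technical replicates, no-template controls and controls without reverse transcriptase. Keep each pair on one plate.

4. For every sample, calculate ΔCt as the target Ct minus the mean Ct of the reference genes.

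5. For every volunteer, calculate ΔΔCt as the 36-hour ΔCt minus the overnight ΔCt. The fold change is 2^(−ΔΔCt).

6. Assess each gene across the whole group. You expect fold changes above one, although individuals will vary.

7. Verify the fast separately, for example by confirming that insulin fell and blood β-hydroxybutyrate rose. If those changed but the genes did not, examine the baseline conditions, assay sensitivity and cell composition.

If the three transcripts rise and the blood measurements agree, report that the PBMCs responded and move on to your genes of interest. As with any bulk PBMC measurement, the change could reflect regulation within cells, a shift in cell populations or both. Your colleague's panel needs no replacement.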